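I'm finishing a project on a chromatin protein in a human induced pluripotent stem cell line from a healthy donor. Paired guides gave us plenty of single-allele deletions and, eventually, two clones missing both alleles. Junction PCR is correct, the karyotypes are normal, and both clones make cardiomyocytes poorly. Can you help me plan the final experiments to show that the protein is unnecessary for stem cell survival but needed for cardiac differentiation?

Put whole-genome sequencing first. A cut can leave a chromosome arm homozygous with normal PCR and karyotype. This loss of heterozygosity (LOH) might impair differentiation in both clones, and might even be why they survived. Their rarity is a warning, though it proves nothing.

Submit the parental passage, both knockouts, several single-allele clones and unrelated edits from the same protocol. For each variant heterozygous in the parent, graph the share of reads carrying the alternate allele against position. Blocks near 0 or 1 instead of one half reveal LOH, and those beside the cuts may be under a kilobase. Get copy number from twice the depth per 500-base window divided by median nuclear depth. Then compare block edges and haplotypes. LOH just as common in controls points to your protocol, while LOH peculiar to knockouts suggests selection, although two clones can coincide.

Clean genomes support dispensability in your culture conditions. If both have long blocks, withhold both claims. Withdraw a covering transgene in cells verified to retain heterozygosity, sequence whatever survives, and differentiate each knockout alongside its own rescued derivative.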